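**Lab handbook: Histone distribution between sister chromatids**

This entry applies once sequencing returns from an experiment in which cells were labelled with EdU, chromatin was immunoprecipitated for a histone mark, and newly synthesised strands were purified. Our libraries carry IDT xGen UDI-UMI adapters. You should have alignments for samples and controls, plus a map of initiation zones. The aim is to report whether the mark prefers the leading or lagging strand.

1. **Calculate partition as (R − F)/(R + F),** where R and F are reverse and forward read 1 signal. Our adapters reportedly yield the complement of the nascent strand, so the usual score, based on Y-adapter geometry, comes out backwards.
2. **Inspect the pipeline for existing strand swaps.** A second flip would undo the correction.
3. **Run a known control through the same adapters and code.** H4K20me2 in MCM2-2A cells must favour the leading strand. The inversion is thinly documented, and replicates agree under either sign, so this control decides.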